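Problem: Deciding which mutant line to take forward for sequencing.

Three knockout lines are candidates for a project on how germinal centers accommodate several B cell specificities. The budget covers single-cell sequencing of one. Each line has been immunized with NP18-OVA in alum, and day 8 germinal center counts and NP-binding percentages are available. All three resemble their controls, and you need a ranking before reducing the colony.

Likely cause: These data cannot rank the lines. Such heavy haptenation gives NP-specific cells an overwhelming avidity advantage, leaving almost no competitors for a mutation to suppress. Mixed chimeras given the same antigen can be equally uninformative.

Remedy: Keep all three lines and rescreen where two specificities coexist.

1. React OVA (10 mg/mL in pH 8 carbonate buffer) overnight at room temperature with NP-OSu (100 mM in DMSO), at about 1, 5 and 10 moles per mole of protein. Clear the precipitate and dialyze into PBS.
2. Calculate nominal loading as (A430/4230)/(A280/30590), looking for about 3 and 9.
3. Test each batch in wild-type mice, injecting 100 µg intraperitoneally, 1:1 with alum, and taking spleens on day 8. Keep an OVA-favoring batch and an NP-favoring batch, each with an easily counted minority population. The ranking depends most on this choice.
4. Give each batch to separate groups of mutants and controls. Among live B220+ Fas+ GL7+ cells, measure NP-PE and OVA tetramer binding in separate tubes. Make the tetramer fresh from singly biotinylated OVA and streptavidin-PE, at 4.1:1 molar, for two hours on ice.
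5. Divide the normally dominant frequency by the subdominant frequency for every animal. Record both frequencies, their sum and germinal center size too.
6. Favor a line whose ratio moves the same way with both batches. A rise means greater OVA bias with one and greater NP bias with the other. A constant preference for one target suggests a repertoire or antigen-specific effect.

Before committing the budget, compare naive precursors, measure serum IgG1 to both targets, check by ELISA that OVA epitopes remain exposed, and test B cell-specific deletion, which may reproduce only part of an effect.

Support for this screen is limited to one gene at day 8, so repeat any hit. The ratio may reflect events before germinal center entry and does not measure sequence diversity or later selection.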